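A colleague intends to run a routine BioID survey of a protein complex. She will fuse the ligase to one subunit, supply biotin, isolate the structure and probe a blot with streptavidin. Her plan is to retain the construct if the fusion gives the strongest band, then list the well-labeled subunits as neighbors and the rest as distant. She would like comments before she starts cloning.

The plan is sound in accepting partners that a correctly localized bait labels clearly, provided she adds a ligase-only control. Both of its rules for rejection need changing.

Although the fusion often dominates a blot, a good one can be faint. Dictyostelium γ-tubulin carrying BirA* is faint in isolated centrosomes and still labels CDK5RAP2 strongly. It is also faint when CDK5RAP2 carries the enzyme. Her rules would reject that working fusion and call a true neighbor distant. Whether any of her subunits behaves similarly is unknown, so the plan should allow for it.

She should judge each construct by where it goes and what else it labels. Above all, she should budget a new strain for any expected partner that comes up weak, with the same ligase moved onto it. Both strains then go on a blot with the control, with antibodies locating the two proteins.

No labeling above background means troubleshooting, and labeling of other proteins alone means trying another method. If the properly localized new fusion labels a distinct band of the first bait above background, she should list the pair as neighbors.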